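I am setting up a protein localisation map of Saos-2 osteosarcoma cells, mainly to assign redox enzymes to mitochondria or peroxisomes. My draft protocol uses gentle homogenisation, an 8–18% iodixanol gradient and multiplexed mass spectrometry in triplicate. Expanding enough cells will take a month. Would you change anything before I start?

Try differential centrifugation, which needs roughly a quarter of the cells. Clear your homogenate at 200 × g, collect nine pellets stepping up to 120,000 × g, and quantify them with the remaining supernatant. This can distinguish your organelles, probably by size, where that gradient barely does. Watch for endoplasmic reticulum blending with peroxisomes or plasma membrane, and lysosomes blending with mitochondria. Findings elsewhere are mixed, and denser iodixanol after pelleting does resolve mouse liver peroxisomes on the dense side, so blot both organelles' markers before committing.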